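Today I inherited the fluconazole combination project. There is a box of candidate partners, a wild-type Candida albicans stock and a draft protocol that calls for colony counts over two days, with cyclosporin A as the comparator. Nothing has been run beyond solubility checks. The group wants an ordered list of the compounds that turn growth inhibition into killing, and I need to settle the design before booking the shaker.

What should earn first place? I want the population to fall and stay down. Tolerant growth takes days to appear, and fluconazole with cyclosporin can look excellent at 24 h yet be growing back at 72 h. A partner such as brefeldin A can look no better early and still keep counts at the floor. Two-day kill rates could hide exactly that difference, so I will book three days.

First I'll read the MIC of fluconazole alone on days one and three. If it climbs no more than twofold, this stock may have too little tolerance for a useful comparison.

I'll inoculate replicates at about 10⁵ CFU/ml, with untreated and single-agent controls. Cyclosporin stays as my early benchmark, and I'll add brefeldin as the late one. At 0, 24, 48 and 72 h, I'll wash samples and plate them on drug-free agar, however empty the flasks look. Plating 100 µl undiluted gets me down to 10 CFU/ml, which gives four logs of range. I also need plenty of dilutions late, in case cultures recover.

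My ranking number will be log₁₀ of the starting count minus log₁₀ of the 72 h count, with three logs as the fungicidal bar. Beside it go the first-day kill and the rebound, meaning the final log count minus the lowest, judged against replicate noise. Undetectable cultures tie. I can try splitting them with less partner or more plated volume, and I'll keep going if the curves seem likely to cross.

The leaders then get a three-day dose matrix. I'll resuspend the wells, spot 2 µl without drug and look for recovery after 24–48 h, remembering that sparse survivors can escape a spot.

The basis for expecting regrowth is thin and its cause is unknown, so my benchmarks must show whether it happens here. I won't claim sterility or anything about animals.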